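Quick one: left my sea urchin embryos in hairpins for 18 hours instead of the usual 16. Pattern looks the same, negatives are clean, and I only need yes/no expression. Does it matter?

No, it doesn't matter. Both 16 and 18 hours are ordinary overnight amplifications for HCR. The main risk of going longer is a little extra background, and your clean negatives and unchanged pattern show that hasn't been a problem.

Finish the usual washes if you haven't already, keep the embryos dark at 4°C, and score them as normal. Note the 18 hours in your records, and match the timing between batches if you ever want to compare intensities.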